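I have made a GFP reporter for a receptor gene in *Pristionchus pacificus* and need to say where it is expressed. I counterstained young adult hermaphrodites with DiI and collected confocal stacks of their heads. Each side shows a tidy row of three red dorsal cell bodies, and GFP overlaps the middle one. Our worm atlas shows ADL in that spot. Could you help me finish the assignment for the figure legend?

Your cell is most likely ASK. The atlas order of ASK, ADL, ASI belongs to *Caenorhabditis elegans*. In *P. pacificus*, the putative ADF fills and ASI does not, so a similar-looking row reads ADF, ASK, ADL from the front.

1. Trace the axons in your stacks. Only ADL bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. Expect this axon to belong to the posterior cell.
2. Stain GFP-negative siblings with DiI and DiO, since DiO and GFP overlap spectrally. DiO should mark that posterior cell and the more ventral ASJ.
3. Count forward from ADL to ASK and then ADF.
4. Check your cell against a distinguishable *Ppa-odr-3* reporter, which labels ASK and the non-filling putative AWA.
5. Inspect the endings last. Your cell should have one cilium, and its anterior neighbor should have two on a bulbous base.

If these agree, write "putative ASK (AM4)" in the legend. The homology is a provisional anatomical assignment and does not establish what the cell senses.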